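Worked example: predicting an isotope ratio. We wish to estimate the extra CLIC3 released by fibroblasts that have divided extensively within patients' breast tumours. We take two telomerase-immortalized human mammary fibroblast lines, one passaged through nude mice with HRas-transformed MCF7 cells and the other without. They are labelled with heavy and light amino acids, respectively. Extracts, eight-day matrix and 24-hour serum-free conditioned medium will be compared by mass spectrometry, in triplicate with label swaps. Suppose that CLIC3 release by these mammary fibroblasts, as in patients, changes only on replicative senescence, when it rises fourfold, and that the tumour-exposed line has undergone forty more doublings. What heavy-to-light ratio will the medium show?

Let's start with what triggers the rise. We have assumed that release changes only at replicative senescence, so forty extra doublings matter only if they bring the cells to that state. In a patient's fibroblasts they might, because telomeres shorten with division until the cells arrest.

Now we look at our lines. Both were immortalized with telomerase, which maintains telomeres and removes that very clock. Could enough cells senesce anyway? If a fraction f of the tumour-exposed line did, against none of the control, our ratio would be 1 + 3f. Even 5% gives only 1.15, and reaching four requires essentially the whole culture to be senescent. That doesn't fit a line that keeps dividing as we expand and label it. Mouse passage might change other properties, but under our assumption it cannot change CLIC3 release without causing senescence.

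So we predict a heavy-to-light ratio of about 1:1 in the medium, for equal cell numbers, and the same after swapping labels. That would not argue against a fourfold rise in patients, because our model bypasses its cause. To estimate that rise, we need non-immortalized fibroblasts, labelled while still dividing, compared at early passage and at confirmed replicative senescence.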